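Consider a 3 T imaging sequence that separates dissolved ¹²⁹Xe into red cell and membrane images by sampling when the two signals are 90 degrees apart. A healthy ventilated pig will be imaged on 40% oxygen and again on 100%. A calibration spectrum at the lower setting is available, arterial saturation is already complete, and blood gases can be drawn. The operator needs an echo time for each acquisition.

The usual approach reuses one echo time, assuming that saturated blood has a fixed frequency. Yet the pig's red cell resonance declines with oxygenation, opposite to ours, and apparently does so past saturation.

Each compartment precesses at its own frequency, so their phase difference after time t is 360° × Δf × t. Setting this to 90° gives t = 1/(4Δf), neglecting evolution during the pulse. At 3 T, Δf is about 35.3 Hz per ppm of separation.

For arterial oxygen pressure P between 180 and 390 mmHg, the red cell position is approximately 208.8 − 0.01 × (P − 180) ppm. Subtracting the stationary membrane position, 197 ppm, gives:

Separation ≈ 11.8 − 0.01 × (P − 180) ppm.

Pure oxygen thus removes about 2 ppm, lengthening the ideal time from roughly 0.6 to 0.7 ms. Keeping the earlier timing would mix the two images.

These coefficients are tentative and apply only to healthy pigs. After about 20 minutes on each gas, measure P, acquire a fresh spectrum, and set the timing from the observed separation.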